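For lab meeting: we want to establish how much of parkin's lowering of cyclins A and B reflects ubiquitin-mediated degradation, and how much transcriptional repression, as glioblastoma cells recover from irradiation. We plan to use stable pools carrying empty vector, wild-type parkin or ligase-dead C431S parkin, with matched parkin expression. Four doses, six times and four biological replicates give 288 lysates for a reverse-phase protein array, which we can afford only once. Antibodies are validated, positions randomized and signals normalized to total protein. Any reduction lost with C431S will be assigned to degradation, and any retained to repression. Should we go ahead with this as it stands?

The design gives three lines at four doses and six times in quadruplicate, which accounts for all 288 lysates. Validated antibodies, randomized positions and total-protein normalization address the main measurement errors, while pools with matched expression limit clonal and dosage effects. The array should therefore measure cyclin abundance well.

Abundance, however, is the net result of transcription, translation and destruction, and C431S removes ubiquitin transfer to all parkin substrates. Suppose parkin ubiquitinates an upstream regulator, and cyclin transcription falls as a result. That reduction disappears with C431S and is scored as degradation, although cyclin turnover never changed. Conversely, a retained reduction shows only that parkin's catalysis is unnecessary. It could reflect lower translation or destruction by another ligase, such as APC/C.

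Lysis then discards the information about which cells contained the protein. Cyclins A and B accumulate through S and G2 and are scarce in G1, and irradiation redistributes cells among those phases. If active parkin holds more cells in G1, both signals fall without any change in cyclin half-life within a phase. This too would be scored as degradation. More doses and replicates cannot resolve these alternatives, because they can produce identical lysates.

As it stands, the plan carries a serious risk of spending the only array on a precise but misassigned split, so it should wait. The mechanism should first be measured in all three lines at one dose and a few recovery times, using nascent cyclin RNA for transcription and a pulse-chase, with and without brief proteasome inhibition, for synthesis and turnover. These comparisons should be made in cells matched for cell-cycle phase. Those rates can support an estimate of the two contributions, and the array can then map the ligase-dependent and ligase-independent effects across dose and time.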